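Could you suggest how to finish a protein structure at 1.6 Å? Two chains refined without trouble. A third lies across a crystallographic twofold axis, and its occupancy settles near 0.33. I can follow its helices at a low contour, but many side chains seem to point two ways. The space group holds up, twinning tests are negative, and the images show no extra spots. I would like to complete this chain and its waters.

You are seeing the chain superimposed on its symmetry mate, and no contour level will separate them. Build it in a temporary tripled cell.

Choose an axis along which successive sites can hold one orientation, the other and a vacancy without clashes, keeping your space group. If that is a, copy each ordered chain by one and two original a translations, include the weak chain once, and make all occupancies 1. Run REINDEX with (3h, k, l).

Now extend the free-R flags to every supercell reflection, including unmeasured ones, preserving existing assignments. This is essential, because REFMAC5 then fills the missing map terms with calculated values, separating the two molecules.

Rebuild in Coot. Each round, regenerate the translated chains from one corrected copy and refine with NCS restraints. Check geometry and rotamers closely, since two-thirds of the map terms come from your model.

Finally, return to the true cell, delete the duplicates, set the weak chain and its waters to 0.33, and refine once against the original data for deposition. Experience with this method is slight, so check R-free and difference density there.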